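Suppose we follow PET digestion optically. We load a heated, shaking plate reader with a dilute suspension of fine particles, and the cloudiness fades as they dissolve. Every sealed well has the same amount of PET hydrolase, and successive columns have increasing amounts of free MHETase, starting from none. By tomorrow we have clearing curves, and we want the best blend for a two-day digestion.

Keep that plate running. Even a little MHETase can impede digestion straight away, while clearing inhibitory MHET repays you only later. Tomorrow, more MHETase may mean less digestion, however pure the product. A middle dose may lead only around hour 48.

So calibrate clearing against total soluble products by HPLC. Every twelve hours, divide each column's conversion by that of the column without MHETase. Below one, the addition is costing you. Choose from the two-day values. Experience elsewhere is inconsistent, so check the pattern on a second plate.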